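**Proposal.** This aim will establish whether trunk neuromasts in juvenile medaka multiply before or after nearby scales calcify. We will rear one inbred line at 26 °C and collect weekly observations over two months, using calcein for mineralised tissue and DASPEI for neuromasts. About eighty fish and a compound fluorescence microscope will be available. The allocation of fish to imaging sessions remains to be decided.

**Review.** The undecided allocation determines whether an animal is labelled once or many times. Timing two events with two labels assumes that both remain equally informative throughout. If one weakens with repeated use, the event it marks will seem to happen later than it does.

There is a precedent in sticklebacks, where calcein can be given weekly but repeated DASPEI reportedly makes neuromast labelling unreliable. The cause is unknown, results from other laboratories are mixed, and medaka may be unaffected. Should they share the problem, you could report that scales precede new neuromasts simply because the neuromasts went unseen.

Please specify two cohorts. Follow calcification in about eight fish with calcein alone, and chart neuromasts in four fresh fish per week, each double stained once. The stickleback recipe is a starting point to confirm in medaka: 0.2% calcein for 10 minutes, followed one or two days later by 0.025% DASPEI for 15 minutes. Order the sampled fish by extent of calcification, and state that the sequence is inferred across individuals.

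Assign some remaining fish to weekly DASPEI for the whole two months. If repetition is harmless, their counts should match those of stage-matched siblings stained for the first time. Keep their data out of the main analysis until that is shown.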